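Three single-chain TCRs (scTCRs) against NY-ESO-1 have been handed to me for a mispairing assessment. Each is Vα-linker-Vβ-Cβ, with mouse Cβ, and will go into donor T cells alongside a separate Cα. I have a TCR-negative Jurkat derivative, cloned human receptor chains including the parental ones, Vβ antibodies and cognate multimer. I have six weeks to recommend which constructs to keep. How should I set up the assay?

An empty host is attractive because it contains only what I put in. But that also strips away the rivals that normally limit an unwanted interaction, and a weak association can look substantial when nothing opposes it.

If I supplied only scTCR and α, there would be no β to capture the α and no Cα to claim the scTCR. Nearly any α gives surface rescue that way, sometimes half the intended level. I could end up discarding all three without good reason.

So my recommendation has to rest on mispairing that persists under competition. First I'll make a CDR3α point mutant of each, verifying that with Cα it keeps surface expression and loses multimer binding. Binding restored by intact parental α will then mean Vα replacement. The unmutated construct can't show that, since it could bind simply by borrowing the α chain's Cα.

I'll run both versions alone, with Cα, with α, with α and β, and with α and Cα, with and without β. I'll use parental and several unrelated α chains, and a nonparental β from another Vβ family. Vβ staining reports mispairing only where Cα is omitted, so elsewhere I'll rely on multimer. I'll favour low Vβ rescue despite β, little restored binding and strong intended binding, then confirm in primary T cells.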